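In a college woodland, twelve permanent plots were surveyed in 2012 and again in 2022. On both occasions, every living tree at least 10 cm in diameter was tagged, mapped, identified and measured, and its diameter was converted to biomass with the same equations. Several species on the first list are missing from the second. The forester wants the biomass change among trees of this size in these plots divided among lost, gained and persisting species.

These data arise by enumeration. A species enters a plot's list whenever at least one qualifying tree stands there, and its biomass is the sum over those trees. It leaves the list when its last qualifying tree dies or is removed.

Lists behave differently when they come from catching a fraction of the individuals present. Scarce species then drop in and out by luck, and a noise baseline is needed, which can be made by randomly halving each sample. Here every tree is tagged and accounted for, so that source of false turnover is absent. Halving would only manufacture absences. The ordinary partition of the full records is right, and it is derived as follows.

1. For one plot, let b1(i) and b2(i) be the biomass of species i in 2012 and 2022. The total change is Δ = Σb2(i) − Σb1(i).
2. Sort the species into those present only in 2012, only in 2022, or on both dates. Each belongs to exactly one group.
3. In the first group b2(i) is zero, so its contribution is L = −Σb1(i).
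4. In the second group b1(i) is zero, so its contribution is G = Σb2(i).
5. The third group contributes P = Σ[b2(i) − b1(i)], which combines growth, recruitment and death within persisting species.
6. Because the groups cover all species without overlap, Δ = L + G + P. Use this identity to check the arithmetic.
7. Repeat for every plot, divide by plot area, and report the three components with their means and ranges.

The usual uncertainty in diameters and biomass equations still applies to the amounts, but it does not call for a baseline of chance detections. A lost species is one that no longer has a living tree of at least 10 cm in that plot. It may still grow there as a sapling or elsewhere in the woodland.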